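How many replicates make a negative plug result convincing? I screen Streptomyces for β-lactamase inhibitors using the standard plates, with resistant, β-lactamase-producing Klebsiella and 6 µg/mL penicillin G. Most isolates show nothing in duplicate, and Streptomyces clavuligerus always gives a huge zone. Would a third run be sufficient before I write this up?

**Accepted answer:** What stands out is that your only penicillin concentration is 6 µg/mL and your only control is a powerful clavulanic acid producer. That combination leaves sensitivity to weak producers untested. With so little drug around, the lawn probably survives on whatever enzyme a weak inhibitor spares. A third run would share the same limitation.

Spend those plates on a 0, 6 and 60 µg/mL comparison instead. From a 60 mg/mL stock, that takes nothing, 10 µL and 100 µL per 100 mL of agar. Use plugs from the same culture across the set. Make sure uninoculated plugs do nothing and the lawn is still solid at 60. Otherwise, find the highest dose giving uniform growth.

An isolate that clears only at 60 is a candidate you would have missed. One that clears without penicillin makes an antibiotic, leaving its inhibitor status open. Follow up candidates with nitrocefin.

Nobody knows how often the low dose misses producers, and the case for 60 is thin, so your retest is the real check. Describe persistent blanks as "not detected," with doses, medium and culture age.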